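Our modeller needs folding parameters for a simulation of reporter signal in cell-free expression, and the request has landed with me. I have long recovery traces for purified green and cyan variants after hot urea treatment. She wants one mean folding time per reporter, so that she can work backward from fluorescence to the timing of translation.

A mean time is very sensitive to the slowest phase, and that phase may be chromophore maturation, even in these unreduced samples. For GFP, a typical 10–20% share at 0.02 min⁻¹ would contribute five to ten minutes to the average, potentially more than folding itself. Her simulation would then count maturation partly twice if it already includes that step.

I will fit each trace with up to three freely varying exponential rises, retaining only supported terms. For each reporter, I will also add 5 mM dithionite during denaturation, dilute into aerated buffer free of dithionite and fit one exponential for kmat. I cannot borrow a value, since variants differ about tenfold.

If the slowest rate matches kmat, I will exclude its amplitude and calculate the mean folding time as (A1/k1 + A2/k2)/(A1 + A2). Otherwise, I must examine aggregation and trapped states first. Because a match is only suggestive, I will try suppressing the phase by removing oxygen.

I must also tell her that every newly translated molecule needs to mature, whatever share did so in my samples.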